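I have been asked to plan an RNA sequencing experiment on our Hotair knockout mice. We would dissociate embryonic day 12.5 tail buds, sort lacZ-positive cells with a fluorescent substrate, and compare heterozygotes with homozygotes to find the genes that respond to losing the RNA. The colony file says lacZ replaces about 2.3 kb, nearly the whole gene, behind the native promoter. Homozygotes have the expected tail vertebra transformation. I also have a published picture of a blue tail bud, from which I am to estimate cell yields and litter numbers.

Every number I could supply assumes that this allele makes beta-galactosidase in Hotair cells, and I doubt that it does. The near-complete Hotair replacement starting in exon 1 fails as a reporter despite keeping the promoter. The faithful one is a small replacement starting in exon 2. Both transform the tail vertebrae, so our skeletons cannot reassure me. We may have nothing to sort.

First, I will map our breakpoints against the exons and trace which allele produced that picture, since one paper can contain several. If ours matches the exon 1 design, my working prediction is little or no specific signal.

Second, before booking the sorter, I will stain about five heterozygotes near day 12.5 with X-gal for up to 24 hours. Wild-type littermates and a proven lacZ line will go into the same run. My record sheet will allow for no specific staining.

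Third, I will look for Hotair RNA in stage-matched wild types by in situ hybridization. If staining matches the RNA, I can move on to a trial sort and estimate yields. If the positive control is blank, I must fix the assay. If the control stains and the RNA is present but heterozygotes are blank, I will suspect the allele. If the RNA is missing too, I will check the probe and try other ages.

Fourth, I need a fallback. I can dissect the region marked by the RNA and compare our deletion with wild types, without sorting. If sorting is essential, we need a validated allele that keeps exon 1 and the first intron, with lacZ carrying its own start codon and Kozak consensus. Its retained RNA could still function and hide responding genes, so I would keep the full deletion as the surer null and compare their phenotypes.

I would not condemn other exon 1 lines on evidence from one locus, especially with the cause untested. For this line, though, the litter numbers must wait for the pilot.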